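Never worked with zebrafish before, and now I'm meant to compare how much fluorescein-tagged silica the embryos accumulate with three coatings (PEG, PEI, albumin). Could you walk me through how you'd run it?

I'd expose hatched embryos for 24 hours, image where the particles go and measure amounts in extracts. PEI can dim fluorescein in porous silica severalfold or more, so images alone could rank your coatings wrongly. Dye sealed in dense silica may escape this, so first compare your stocks at equal silica concentration.

Ask your fish facility for embryos, handling training and approval requirements, which commonly begin at five days after fertilisation.

1. Raise embryos in E3 medium at 28.5 °C, without methylene blue. Use a low-pigment line if available.
2. At 48 hours, remove any remaining chorions (eggshells) with fine forceps, since they trap particles.
3. Pilot 1, 10 and 100 µg/mL, checking for aggregation, death and swelling. PEI will probably limit your common dose.
4. Expose about 20 embryos per coating from 72 to 96 hours, one per well in the dark. Include untreated embryos for autofluorescence and particle supernatant for leached dye. Repeat with three clutches.
5. Wash three times, anaesthetise in about 0.16 mg/mL buffered tricaine and image side-on in 3% methylcellulose at fixed settings.
6. Measure background-subtracted intensity in Fiji, excluding the autofluorescent yolk. This stays qualitative even after correcting for stock brightness, because fluorescein also dims in acidic compartments.

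Expect much of the signal on the skin, especially with PEI, or in the gut. Check a few by confocal before calling it tissue uptake.

For total burden, homogenise pools of ten and dissolve the silica overnight in 1 M NaOH to free the dye. Read at pH 9 against each formulation spiked into untreated homogenate and digested alongside.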